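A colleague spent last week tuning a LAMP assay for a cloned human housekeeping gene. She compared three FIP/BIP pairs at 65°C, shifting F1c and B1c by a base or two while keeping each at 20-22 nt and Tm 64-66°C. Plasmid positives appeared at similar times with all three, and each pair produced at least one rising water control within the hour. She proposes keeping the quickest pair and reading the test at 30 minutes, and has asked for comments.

I would order one more round first. Her candidates sample essentially one stem length, and an early cutoff only hides their background. Stems of 12-17 nt often give faster or cleaner reactions. Their low calculated Tm probably understates the stability of a strand folding onto itself, and shorter oligos may misprime less.

She should take one pair and cut back the 5′ ends of F1c and B1c together, since cutting only one may leave more background. Keeping F2, B2 and the other primers unchanged, she should make four rungs: 17 nt at about 57°C, 15-16 at 52°C, 14 at 47°C and 12 at 40°C. Nearest-neighbor Tm is calculated on the stem alone, while dimers are checked on the entire primer.

Every rung needs replicate positives and water controls, extended to 90 minutes. She should sort pairs by their worst control into minimal signal, faint endpoint signal, takeoff after 45 minutes and takeoff before then. Speed decides only within the cleanest group. Persistent background throughout calls for another site.

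The ranges are provisional, so about 20 negatives and a dilution series in real sample matrix should follow.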